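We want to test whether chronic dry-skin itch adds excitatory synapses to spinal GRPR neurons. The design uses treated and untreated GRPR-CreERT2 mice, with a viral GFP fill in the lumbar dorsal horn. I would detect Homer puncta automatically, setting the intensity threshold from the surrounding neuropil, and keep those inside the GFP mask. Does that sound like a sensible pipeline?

The neuropil is a misleading reference here. Its synapses typically outshine those on GRPR neurons, where Homer is often very weak even though the transcript is not reduced. Your threshold would probably discard real synapses, and a change in brightness could then pass for a change in number. Lowering it won't recover spines with no clear signal.

Use a Cre-dependent PSD95-tagRFP label instead. It appears in most spines, including ones with scarcely any visible Homer, although how much it changes the count remains unmeasured.

Put 4.95 × 10⁹ gene copies of AAV9.flex.PSD95-tagRFP and 2.58 × 10⁸ of AAV8.flex.GFP into each 300 nl injection. Follow with one or two intraperitoneal 3 mg tamoxifen doses four to five days later, and perfuse two weeks afterwards. Include fill-only mice in both groups and compare spine densities, as overexpression may have effects of its own.

Restrict the analysis to co-expressing dendrites. Detect tagRFP within the GFP mask without consulting the presynaptic stain, verify glutamatergic partners afterwards, and compare your groups on those counts.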